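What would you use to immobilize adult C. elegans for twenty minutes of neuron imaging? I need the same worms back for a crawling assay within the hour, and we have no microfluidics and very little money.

I'd use 10% agarose pads with 0.1 µm polystyrene beads. They hold worms by friction, so there is no drug to wear off or suppress neuronal activity, and one bottle lasts a long time.

1. Melt 10% agarose in M9 and quickly press a pad between slides with tape spacers.
2. Add about 0.5 µL of bead suspension (roughly 2.5% solids) and a few worms, carrying over little food. Excess liquid is the usual reason they keep moving.
3. Lower a coverslip without sliding it, and seal the edges with petroleum jelly to prevent drying.
4. Image with minimal blue light, which provokes movement and can affect later behavior.
5. Run M9 under the coverslip, lift it gently and transfer each worm to its own seeded plate.
6. Allow 20 to 30 minutes of recovery before the assay.

Practice on spare worms first, comparing their crawling with unmounted siblings. If they come off damaged, drop to 5% agarose and accept slightly more movement.

If you can't get beads and only need morphology, try about 1 mM levamisole on a 2% pad, followed by a wash. Recovery can take longer than your hour, so include mock-treated and untreated controls. Avoid azide, which suppresses neuronal activity and can leave worms sluggish.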